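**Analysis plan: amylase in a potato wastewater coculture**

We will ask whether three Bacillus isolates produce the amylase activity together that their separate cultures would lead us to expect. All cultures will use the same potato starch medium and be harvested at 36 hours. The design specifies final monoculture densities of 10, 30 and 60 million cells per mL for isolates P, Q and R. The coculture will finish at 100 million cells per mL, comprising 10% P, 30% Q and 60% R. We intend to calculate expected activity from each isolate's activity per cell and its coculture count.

**Rationale.** Multiplying by cell count is unreliable when a secretion figure obtained at one density is applied at another. Amylase activity in these kinds of bacteria commonly reaches a plateau or changes little with final count, and count weighting can then give several times the error of adding monoculture rates.

Here, the coculture shares correspond to 10, 30 and 60 million cells per mL, which are also the monoculture densities. Each per-cell value will be used at the density where it was obtained. The intended calculation is therefore identical to adding the three monoculture rates, a good predictor for Bacillus strains that grow independently.

**Procedure.**

1. We will grow the three monocultures and the coculture in triplicate, alongside uninoculated medium.
2. At harvest, we will count each isolate and measure the initial rate of starch breakdown in cell-free supernatant, within the assay's linear range. We will subtract the medium blank and express rates per mL of culture.
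3. For each isolate, we will divide its monoculture rate, V, by its monoculture density, m, to obtain activity per cell.
4. We will multiply that value by the isolate's coculture density, n, and add the contributions: E = Σ(V/m)n. With n equal to m, this reduces to E = ΣV.
5. We will report observed activity, E and their difference, with uncertainty estimated from the replicate cultures.

**Interpretation.** Agreement will be consistent with additive contributions. A clear difference would be indirect evidence that the partners alter secretion, since the assay measures only their combined activity. It could not be attributed to extrapolating across densities.

**Decision.** There is no population change to model, so the study needs no additional density calibration. We will use the per-cell calculation as the expected value for the coculture.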